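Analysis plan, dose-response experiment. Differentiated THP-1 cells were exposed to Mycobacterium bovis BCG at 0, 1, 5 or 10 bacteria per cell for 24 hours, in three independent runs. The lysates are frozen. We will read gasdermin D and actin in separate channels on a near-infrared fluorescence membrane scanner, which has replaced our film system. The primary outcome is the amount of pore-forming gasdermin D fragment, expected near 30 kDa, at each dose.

Every gel will include THP-1 cells treated with LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes), which marks the pore-forming fragment's position. Mycobacterial infection can produce two gasdermin D bands at 30–32 kDa in this line, with only one matching that fragment. Different antibodies can recognize both, and fluorescence detection cannot tell which is which. We will therefore resolve this region and measure only the band co-migrating with the control, divided by actin. Any neighbor will be recorded separately as unassigned, since including an equally bright one would double the outcome.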